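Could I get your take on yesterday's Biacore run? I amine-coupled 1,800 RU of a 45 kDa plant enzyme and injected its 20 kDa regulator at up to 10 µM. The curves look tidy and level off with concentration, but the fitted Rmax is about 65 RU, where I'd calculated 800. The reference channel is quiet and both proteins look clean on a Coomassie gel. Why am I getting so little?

My best bet is that amine coupling has left most of your enzyme unable to bind. Your 800 RU calculation is right for 1:1 binding, so about 8% of the surface is active. Saturating curves and a quiet reference suggest that this fraction binds specifically. Either the acidic coupling buffer damaged the enzyme, or coupling through lysines obstructed the regulator site.

The fix for both is oriented capture at neutral pH. I would put 300 to 500 RU of enzyme on streptavidin through a biotinylated AviTag, or use a tag it already carries. At 450 RU, fully active enzyme should give an Rmax near 200 RU, and recovering even half of that would identify coupling as the problem. Capturing the regulator and injecting the enzyme is a good alternative, although an oligomeric enzyme will introduce avidity.

If capture gives the same low fraction, suspect the enzyme preparation, because Coomassie shows purity but says nothing about folding. Check its specific activity and run size exclusion chromatography. Also consider whether the regulator recognizes only one state, since many plant enzymes need phosphorylation, a particular redox state or a bound metabolite. A stoichiometry of one regulator per dimer or tetramer would lower the expected Rmax to 400 or 200 RU, so that could contribute but would not explain everything. A longer shot, if the enzyme is a noncovalent dimer, is a site buried between its subunits. To check, give a sparsely amine-coupled surface a brief acid pulse, confirm that the immobilized signal halves, and see whether regulator binding rises while an unrelated protein stays negative.

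Before using another chip, compare early and late injections at the same concentration, if you have them. A declining response points to surface decay or harsh regeneration, and single-cycle kinetics would help with both. Partly inactive regulator is an unlikely explanation, because it would shift the apparent Kd without lowering the plateau.

Yesterday's Kd may still be usable if it is around 2 µM or below, so that your top concentration approached saturation. Treat it as provisional until the captured surface agrees. If neither orientation behaves, ITC will give you affinity and apparent stoichiometry in solution.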